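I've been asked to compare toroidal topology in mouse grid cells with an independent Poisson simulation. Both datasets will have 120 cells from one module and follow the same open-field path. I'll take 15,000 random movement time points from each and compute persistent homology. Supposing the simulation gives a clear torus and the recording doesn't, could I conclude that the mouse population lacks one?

The obvious worry is having fewer real cells than simulated ones, but both sets have 120.

What bothers me more is that things of different origin will be judged under a single setting. Each may perform best somewhere else, so the outcome can reflect the setting as much as the candidates. Medaka egg injections are like this: two plasmids that yield equal protein from the cytoplasm differ severalfold from the yolk, possibly because one promoter is especially active around it.

My injection site is the choice of time points. In foraging rats, recordings show their torus in the most active population vectors and largely lose it in random ones, while non-oscillating Poisson simulations do the opposite. High activity probably marks reliable oscillation peaks in the animal and chance spikes in the model. For mice this is only a suspicion, but I could be declaring absent a torus that my sampling hid.

So I couldn't draw that conclusion, and I can't treat random points as neutral. My main analysis will take both the 15,000 most active vectors and 15,000 random ones from each dataset, processed identically. I'll add a simulation with all rates multiplied by one shared oscillation, averaging one, at frequencies taken from the mouse spike spectra. After about 20 simulations and draws, I'll report everything under both rules. If mice behave like rats, the recording and the oscillating control should both improve with high-activity selection.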